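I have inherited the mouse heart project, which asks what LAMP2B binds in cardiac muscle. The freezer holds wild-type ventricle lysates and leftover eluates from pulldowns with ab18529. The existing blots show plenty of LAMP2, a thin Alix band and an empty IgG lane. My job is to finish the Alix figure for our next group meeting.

First I need to know whose Alix this is. This antibody can also precipitate substantial LAMP2A, which associates with Alix and CD63, and neither IgG nor a total LAMP2 blot would expose that. The evidence comes from one human cell line, so I must check our lot in mouse.

I will probe the leftover eluates with anti-LAMP2A ab18528. A band means mixed capture, and I will then repeat using material lacking only LAMP2A, confirming that LAMP2B and Alix remain in the input. I will credit LAMP2B only if Alix still co-precipitates there and disappears without LAMP2B.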